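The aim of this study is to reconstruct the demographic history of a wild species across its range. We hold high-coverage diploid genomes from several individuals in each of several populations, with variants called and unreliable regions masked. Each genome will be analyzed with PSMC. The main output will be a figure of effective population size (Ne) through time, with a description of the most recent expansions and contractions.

A quick analysis could report a recent boom and collapse that never happened. PSMC can inflate a lone interval, and splitting the first interval in every sample may repair some curves while putting false peaks into others. We will therefore choose the pattern genome by genome.

1. Each genome will receive three otherwise identical runs, using the unsplit `4+25*2+4+6` alongside `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`.
2. We will overlay them and score recent intervals as Ne divided by the higher adjacent Ne.
3. We will select the run that minimizes isolated spikes, defaulting to unsplit when all are clean. Rises covering several intervals will carry no penalty. Spikes surviving every pattern will remain unresolved.
4. We will verify agreement across patterns in older periods and among individuals within populations, then bootstrap each selection.
5. We will publish the rule, selections and alternatives, claiming recent differences only if they also hold under one common pattern.

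Smoothness is not proven to indicate accuracy, so SMC++ will provide a cross-check. Approximately the latest thousand generations will go uninterpreted.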